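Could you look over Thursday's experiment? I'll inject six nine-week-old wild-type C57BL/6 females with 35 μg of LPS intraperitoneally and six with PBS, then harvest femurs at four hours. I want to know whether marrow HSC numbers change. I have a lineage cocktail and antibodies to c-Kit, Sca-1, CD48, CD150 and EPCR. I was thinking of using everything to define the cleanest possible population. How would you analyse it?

Stain with everything, but leave EPCR (CD201) out of the HSC definition. In your mice, at that dose and hour, it drops sharply while the conventional HSC count holds steady. Requiring it will make the LPS group look depleted, and using it instead of Sca-1 might too.

1. Count the cells recovered from each femur.
2. In both groups, gate live singlets, then Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells.
3. Multiply that gate's fraction of live cells by the live cells per femur. This is your main result.
4. Set one EPCR threshold using a fluorescence-minus-one control.
5. Within the HSC gate, give EPCR⁺ percentage, EPCR⁺ count and EPCR intensity as separate results.

Most likely the same cells simply display less EPCR, although nobody has excluded some HSCs leaving while progenitors gain Sca-1 and take their place. I suggest this layout because it shows both observations either way, rather than because the gates have been compared for accuracy. Save statements about functional HSC numbers for a transplant, and answer Thursday's question with the count from step 3.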